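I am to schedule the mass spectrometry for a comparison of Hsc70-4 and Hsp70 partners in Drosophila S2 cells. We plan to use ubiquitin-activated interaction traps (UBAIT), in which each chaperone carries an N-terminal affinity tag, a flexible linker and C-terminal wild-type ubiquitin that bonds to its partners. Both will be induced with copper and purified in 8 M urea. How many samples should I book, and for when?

Sticky background is the usual fear with chaperones, but washing in urea should remove most of what isn't covalently attached.

I am less easy about our capturing device being something the cell already uses as an instruction. A borrowed part keeps its native meaning, and if that meaning is "destroy this", the catch may vanish before harvest. Whether the cell obeys can depend on the protein carrying it, so I can't count on the loss cancelling between baits.

Here the instruction would be a chain built on lysine 48 of the fused ubiquitin. Hsc70-4 is my chief suspect, since its human counterpart, HSC70, helps deliver clients for degradation. Its list would come out short, and I would report a specialisation that belonged to the construct. Extra replicates wouldn't bring back missing material.

In human cells, wild-type ubiquitin can erase essentially all of HSC70's hits while sparing HSP70's, probably through the proteasome, and the K48R substitution restores them. For flies that is only a suspicion, but cloning costs less than a wasted booking.

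So I'll rebuild both baits with K48R first, along with inactive controls lacking the last two glycines (ΔGG) and a ubiquitin-only control. Blotting old and new versions, with and without brief proteasome inhibition, is an unproven check, but should show a weak wild-type ladder strengthening if degradation is at work. I'll book twelve active and twelve ΔGG samples per bait, making 48 plus the ubiquitin-only runs, and confirm the date once the K48R baits give conjugate ladders and their ΔGG versions don't.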